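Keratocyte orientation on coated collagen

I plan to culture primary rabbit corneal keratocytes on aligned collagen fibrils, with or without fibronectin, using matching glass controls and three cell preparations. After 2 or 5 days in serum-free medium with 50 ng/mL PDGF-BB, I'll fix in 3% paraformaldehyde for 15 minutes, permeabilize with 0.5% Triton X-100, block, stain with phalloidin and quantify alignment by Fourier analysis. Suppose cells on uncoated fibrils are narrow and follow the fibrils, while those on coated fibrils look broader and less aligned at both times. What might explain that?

Phalloidin with Fourier analysis works best on flat, adherent cells whose actin follows their shape, such as fibroblasts rich in stress fibres. Serum-free keratocytes have few stress fibres, so staining could conceivably miss parts of them. However, they have cortical F-actin and actin-rich processes, which this fixation preserves well. Missing a few fine tips would not turn a narrow, aligned cell into a broad one, and creating the contrast would require whole flanks of the uncoated cells to be invisible.

Fourier analysis also assumes that image texture reflects orientation. Broader cells can score lower even with an unchanged long axis, so shape may contribute to the size of the difference. Measuring cell axes in the same images would separate the two.

The likeliest explanation is a real change in adhesion. On uncoated fibrils, PDGF-BB promotes elongation, and the collagen tracks direct attachment and protrusion. Fibronectin binds to the fibrils and adsorbs between them, offering sites for integrins such as α5β1 in every direction and possibly masking some collagen sites. Cells can then spread sideways, weakening contact guidance. Broader cells on fibronectin-coated glass than on uncoated glass would support this reading.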